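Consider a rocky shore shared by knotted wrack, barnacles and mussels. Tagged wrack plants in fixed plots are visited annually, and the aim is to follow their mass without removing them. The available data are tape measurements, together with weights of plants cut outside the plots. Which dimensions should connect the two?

A bundled plant approximates a cylinder, so mass scales with length L times maximum circumference squared. If settling mussels add a fraction f to that circumference, estimated mass is multiplied by (1 + f)². A tenth more girth thus mimics 21% growth. Because f varies annually, it does not cancel between visits, and separating byssus-bound shoots breaks them.

Therefore take circumference c below the tangle, 2–3 cm above the holdfast, and fit ln(mass) = a + b ln(L × c) using cleaned outside plants. The fit is weaker, but the measurement remains repeatable.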